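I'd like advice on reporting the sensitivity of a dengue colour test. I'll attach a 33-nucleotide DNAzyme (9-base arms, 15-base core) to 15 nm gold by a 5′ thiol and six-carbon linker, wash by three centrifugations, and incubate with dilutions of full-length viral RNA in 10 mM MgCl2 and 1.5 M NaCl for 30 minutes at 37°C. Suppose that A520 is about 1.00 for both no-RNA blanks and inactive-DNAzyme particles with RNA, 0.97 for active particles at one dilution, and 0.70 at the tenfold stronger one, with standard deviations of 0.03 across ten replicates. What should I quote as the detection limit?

Let's put the blank on the board first: 1.00, with a standard deviation of 0.03. The usual three-standard-deviation rule puts our cutoff at 0.91. The weaker dilution, at 0.97, is only one standard deviation below the blank, so most individual tubes would be called negative. Averaging ten might reveal a small shift, but a detection limit concerns a single test. The stronger dilution, at 0.70, is ten standard deviations below the blank and seven beyond the cutoff, so essentially every tube should be positive.

Could tethering on a short linker stop the DNAzyme folding or reaching its site in a long, structured RNA? It may well slow it, but to undermine the result it would have to abolish activity. We see a 0.30 drop with active particles and none with inactive particles given RNA, which argues for a catalysis-dependent response. Any partial hindrance is already included in the sensitivity we measured. The blanks also give us a steady baseline in this salt.

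So we quote the RNA concentration of the stronger dilution, the one giving 0.70, as the lowest tested concentration reliably detected. We give it in copies per reaction and molarity, with the 0.91 cutoff and ten replicates, and specify purified RNA in buffer for 30 minutes at 37°C. The true limit lies between the two dilutions. Linear interpolation suggests roughly three times the weaker concentration, but aggregation can be nonlinear, so claiming that would need twofold steps across the gap, with about 20 replicates showing at least 95% positives.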